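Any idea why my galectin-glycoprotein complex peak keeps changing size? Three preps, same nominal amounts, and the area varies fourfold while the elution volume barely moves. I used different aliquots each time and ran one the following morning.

My best bet is that a variable share of the complex is precipitating before it reaches the column. Many galectins crosslink glycoproteins into lattices, and this depends sharply on ratio and time. The insoluble material is lost in the spin or filter, while the remainder elutes in its usual place. If the overnight prep was the smallest, that fits well.

Next is variation between aliquots, either in concentration or in activity. Galectin-1 in particular loses binding as it oxidises. Mix, spin and measure each thawed aliquot, and use fresh 1 to 2 mM DTT if the glycoprotein tolerates it. Injection losses are the third possibility, so use the same loop, no more than half full.

Compare total areas in your existing traces first. A similar total with larger free protein peaks points to lost activity or a changed ratio. A lower total means precipitation or less protein loaded.

Then make one mixture and inject equal portions after 30 minutes and the next morning, keeping the pellets for a gel. Some multivalent complexes precipitate reversibly in the cold, so if a chilled mixture clouds, see whether it clears at room temperature, and if so, spin and run it there. A pellet that dissolves in 100 mM lactose indicates glycan crosslinking. In that case, mix more dilute, try a clear excess of one partner, and inject at a fixed, short time. If the aliquots are at fault, repurify the galectin on lactose agarose, dialyse out the sugar and freeze single-use portions.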